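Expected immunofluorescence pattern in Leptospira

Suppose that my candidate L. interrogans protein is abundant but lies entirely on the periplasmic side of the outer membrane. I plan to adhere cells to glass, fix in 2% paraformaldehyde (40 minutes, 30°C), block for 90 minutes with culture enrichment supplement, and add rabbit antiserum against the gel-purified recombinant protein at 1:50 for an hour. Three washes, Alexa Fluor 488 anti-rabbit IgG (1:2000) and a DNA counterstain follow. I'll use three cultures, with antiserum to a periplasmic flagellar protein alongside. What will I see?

Let's ask what makes a cell green. The signal marks retained rabbit IgG, which must first reach something it binds. At about 150 kDa, IgG cannot cross an intact outer membrane. Our protein is entirely behind that barrier, so abundance alone gives us no signal.

Could we open the barrier accidentally? The leptospiral outer membrane is delicate, but mild paraformaldehyde fixation generally preserves antibody exclusion, and we have no alcohol or deliberate permeabilisation step. The enrichment supplement typically contains polysorbate, but this comes with abundant albumin in a mixture used to grow these cells. We might expose a few damaged cells, provided we avoid drying the slide, but widespread opening is unlikely. The flagellar antiserum tests this directly, since those cells should stain with it too.

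Could serum at 1:50 light up the surface without our protein being there? Some haze is possible. Convincing outlines would require substantial surface-reactive antibody, and immunisation with a gel-purified recombinant protein gives little reason to expect that against leptospiral lipopolysaccharide. Blocking and washing should keep ordinary sticking low. The flagellar serum gives us a check on general background, while preimmune serum would check this particular rabbit.

We should therefore see slender, DNA-stained spirochaetes with little or no green fluorescence, using either the candidate or the flagellar antiserum, apart from occasional damaged cells. An absent protein or an antiserum that recognises only the denatured form would look the same, so darkness alone will not establish location. A methanol-permeabilised slide run alongside should show staining along the cells with both sera if their epitopes are recognisable, and that contrast would support a subsurface location.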